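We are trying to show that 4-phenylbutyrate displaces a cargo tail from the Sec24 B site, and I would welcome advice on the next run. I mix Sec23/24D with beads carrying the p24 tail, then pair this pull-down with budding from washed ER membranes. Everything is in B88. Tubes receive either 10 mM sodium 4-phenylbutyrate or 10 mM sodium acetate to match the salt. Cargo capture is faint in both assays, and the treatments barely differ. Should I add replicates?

Change the anion first. B88 supplies about 160 mM acetate, which binds the B-site arginines that recognize cargo and drug carboxylates. It could suppress both baseline capture and the drug's apparent effect, and your salt control adds more.

Use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2 for both assays, including bead washes and the final membrane wash. Move the protein stocks into chloride and make the control 10 mM NaCl. Acetate's affinity is unknown, so test both anions at equal ionic strength, with and without drug.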